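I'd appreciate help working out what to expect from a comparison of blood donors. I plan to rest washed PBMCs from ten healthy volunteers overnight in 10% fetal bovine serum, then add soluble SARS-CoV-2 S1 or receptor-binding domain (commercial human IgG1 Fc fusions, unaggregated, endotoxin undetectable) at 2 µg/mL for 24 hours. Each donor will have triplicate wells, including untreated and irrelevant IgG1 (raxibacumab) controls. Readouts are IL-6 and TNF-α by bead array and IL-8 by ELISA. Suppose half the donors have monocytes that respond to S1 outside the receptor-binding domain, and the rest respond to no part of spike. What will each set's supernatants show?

Let's draw the two proteins. S1 contains the receptor-binding domain (RBD) plus other regions, and both constructs carry human IgG1 Fc. Our responders recognize something present only in S1. At equal mass we add more molecules of the smaller RBD fusion, so it isn't underdosed by comparison.

Could the Fc tag activate everyone's monocytes? We would need substantial Fc receptor cross-linking, which soluble, unaggregated fusions at 2 µg/mL are unlikely to provide. Raxibacumab checks the effect of IgG1 alone, and RBD-Fc gives us an even closer comparison for the tag.

What about previous vaccination or infection? Donor antibodies could turn either fusion into stimulatory immune complexes. But we have washed away the plasma and are culturing in bovine serum, and memory B cells won't supply appreciable antibody within 24 hours. Rare spike-specific T cells might contribute a little TNF-α in immune donors, but are unlikely to mimic a strong monocyte response across all three cytokines.

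So we expect the responsive donors' S1 supernatants to contain more IL-6, TNF-α and IL-8 than their own controls, while their RBD wells stay near untreated and raxibacumab levels. In the other donors, all four conditions should sit near baseline. That baseline will vary by person and may include plenty of IL-8, which cultured monocytes release spontaneously. The TNF-α rise may be more modest than the IL-6 rise because it peaks earlier. Plotted donor by donor, we should see five people responding only to S1 and five responding to neither protein.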